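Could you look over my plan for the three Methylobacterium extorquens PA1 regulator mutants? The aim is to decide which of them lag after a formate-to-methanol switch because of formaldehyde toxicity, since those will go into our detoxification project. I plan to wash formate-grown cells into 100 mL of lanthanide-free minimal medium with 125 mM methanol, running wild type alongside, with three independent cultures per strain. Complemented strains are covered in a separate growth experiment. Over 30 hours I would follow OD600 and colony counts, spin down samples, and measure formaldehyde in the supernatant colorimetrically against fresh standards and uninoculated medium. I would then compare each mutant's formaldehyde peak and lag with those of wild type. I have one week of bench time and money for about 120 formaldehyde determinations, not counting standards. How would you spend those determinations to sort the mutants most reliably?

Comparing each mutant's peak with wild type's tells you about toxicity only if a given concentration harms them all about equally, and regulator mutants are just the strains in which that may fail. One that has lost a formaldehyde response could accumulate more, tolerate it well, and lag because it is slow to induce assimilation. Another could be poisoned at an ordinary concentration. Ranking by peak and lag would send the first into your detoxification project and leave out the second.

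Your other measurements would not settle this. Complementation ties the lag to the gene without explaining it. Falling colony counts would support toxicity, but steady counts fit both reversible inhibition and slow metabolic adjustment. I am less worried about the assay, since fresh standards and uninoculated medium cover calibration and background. The sample going into that assay matters more. Does a high reading in the medium show that the cells ever held too much? A mutant could release formaldehyde freely and lag for another reason while its internal pool stays normal. You are already spinning down the material that could tell you, so keep the pellets and lyse them.

I would give 84 determinations to lysates, covering all twelve cultures at seven times through the lag, and 24 to matching supernatants in the middle and near the end of it. The last twelve cover blanks and an initial check that your inoculum supplies enough cells for a clear signal. Remove all the medium before lysis, and express the results per cell volume.

Choose the mutants whose internal formaldehyde rises above wild type's, particularly as colony counts fall. A strain that is high only outside and stays viable may simply be losing carbon, so leave it out. One that dies at an ordinary internal level could be unusually sensitive and should remain unresolved.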